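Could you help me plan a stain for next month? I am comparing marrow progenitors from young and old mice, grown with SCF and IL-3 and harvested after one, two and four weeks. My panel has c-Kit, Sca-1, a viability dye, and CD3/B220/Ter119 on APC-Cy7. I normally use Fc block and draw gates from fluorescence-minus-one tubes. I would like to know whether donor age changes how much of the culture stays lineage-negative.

The most important change is to take your lineage boundary from an isotype tube. Mast cells may be absent at your first harvest but will probably dominate your last. They bind antibodies nonspecifically, apparently through their granules, and Fc block may not prevent it. A fluorescence-minus-one (FMO) tube lacks the antibodies that stick, so its gate calls these dim cells positive. You could lose tens of percentage points, unequally between your groups.

1. Give FcεRIα its own channel, since mast cells can resemble c-Kit+Sca-1+ progenitors. Add CD11b and Gr-1 for myeloid cells.
2. Titrate heparin in advance. Choose the lowest dose that brings isotype staining near the FMO without dimming real positives in fresh marrow.
3. For both donor groups at every harvest, make a full stain, a lineage FMO and an isotype tube. The last contains your entire panel, with each lineage antibody exchanged for a control of the same isotype, fluorochrome and concentration.
4. Incubate all three identically with heparin and Fc block before staining. Keep an additional isotype tube without heparin.
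5. Put the boundary above the dim population in the treated isotype tube, perhaps at its 99.5th percentile. If you cannot get heparin, still gate on isotypes.
6. Estimate the artifact by subtracting the FMO tube's percentage above the FMO boundary from the isotype tube's percentage above that same boundary. Those events should be mainly FcεRIα-positive and decrease with heparin. If not, examine dead cells, excess antibody and compensation.
7. Make sure fresh marrow positives clear your boundary, and test other dim channels with their own isotypes.
8. Report lineage-negative cells separately as FcεRIα-positive and FcεRIα-negative. Your progenitors are in the second group, which should be less affected.

Wherever FMO and isotype agree, as they probably will at week one, the FMO is enough. This advice rests on qualitative evidence from one culture system, and the titration and percentile are only suggestions, so do run the checks.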